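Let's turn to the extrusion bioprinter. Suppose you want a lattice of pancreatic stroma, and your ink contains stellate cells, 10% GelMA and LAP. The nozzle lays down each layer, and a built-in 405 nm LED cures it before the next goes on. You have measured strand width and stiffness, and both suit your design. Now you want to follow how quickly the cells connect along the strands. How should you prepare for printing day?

Preload the cells with N-acetylcysteine before they enter the ink. Use 5 mM in medium, from a pH 7 stock, for two hours at 37 °C. Then give three PBS washes, harvest, mix, and print without delay.

Why bother, when visible light is supposed to be mild? Because stellate cells that tolerate either the LED or LAP can die when they meet both. Radicals are the likely culprit, although that is an inference. You could print a perfect lattice and spend a week waiting for dead cells to spread. And if you simply put the antioxidant in the cartridge, it can quench the chemistry that holds your strands together.

Keep LAP and exposure as low as your stiffness allows. Multiply mW/cm² by seconds to get mJ/cm², and remember that lower layers may be lit repeatedly. You are aiming for partial rescue, with star-shaped, connected cells in about a week. Printing may demand more LAP or light than this protection is known to cover, so first print small lattices with and without pretreatment and stain for live and dead cells.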